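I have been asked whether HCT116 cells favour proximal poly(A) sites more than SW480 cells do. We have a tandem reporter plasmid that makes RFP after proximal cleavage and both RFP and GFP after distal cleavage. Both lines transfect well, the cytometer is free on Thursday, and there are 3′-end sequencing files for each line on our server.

Thursday is too soon. Transient reporters can make different lines look alike, even while responding correctly to site strength and inhibitors. I will integrate ours with piggyBac, making three pools per line and selecting for about two weeks until free plasmid clears. A control lacking the proximal site gets the same treatment. My score will be median log2(RFP/GFP) in RFP-positive cells minus that line's control, with higher scores meaning more proximal usage. Evidence that integration recovers the endogenous difference is limited, so I will check the direction against our sequencing.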